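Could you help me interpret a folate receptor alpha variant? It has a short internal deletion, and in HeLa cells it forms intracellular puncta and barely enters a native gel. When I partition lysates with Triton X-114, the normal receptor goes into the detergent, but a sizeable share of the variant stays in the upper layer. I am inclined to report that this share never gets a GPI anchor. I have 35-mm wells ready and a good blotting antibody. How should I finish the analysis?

An aggregated protein can stay in the aqueous phase while carrying a GPI anchor, probably because the lipid is buried. Your variant seems to aggregate, so denature it before the first separation. Treating only the detergent phase would miss the very material you are asking about.

1. Lyse one well for 30 minutes on ice in 400 µL of 2% Triton X-114 in PBS, pH 7.4. Clear at 16,000 × g for 2 minutes at 4°C, and save some for native partitioning.
2. In each of two tubes, combine 120 µL lysate with 120 µL of 6 M guanidine hydrochloride. Leave at this 3 M concentration for 45 minutes at room temperature.
3. Add 150 µL lysis buffer and 1,000 µL wash buffer (0.1% Triton X-114 in PBS). Warm to 37°C for 10 minutes and spin unchilled at 21,000 × g for 10 minutes.
4. Remove the upper layer thoroughly. This is essential, because it holds about 0.5 M guanidine, at which phosphatidylinositol-specific phospholipase C (PIPLC) can fail completely. Add 550 µL wash buffer to the remaining 50 µL and chill until clear, giving about 0.04 M.
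5. Give one tube 8 U PIPLC, and keep both at room temperature for 2.5 hours.
6. Repeat the separation. Add 30 µg BSA to each phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equal proportions.

If denaturation moves your aqueous pool into detergent and PIPLC then removes it, it was anchored. Trust the loss from detergent, since cleaved protein binds PVDF poorly. Slightly slower migration is supporting evidence.

Reprobe for endogenous CD55. If that also stays put, add a wash and check your enzyme. These conditions rest on limited, qualitative evidence, so report whether you detect an anchor without assigning a percentage.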